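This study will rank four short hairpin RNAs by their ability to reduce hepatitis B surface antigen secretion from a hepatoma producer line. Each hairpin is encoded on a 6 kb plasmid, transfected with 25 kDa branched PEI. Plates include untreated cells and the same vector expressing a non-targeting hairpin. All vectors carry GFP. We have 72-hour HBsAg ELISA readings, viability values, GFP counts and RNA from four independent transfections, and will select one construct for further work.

The non-targeting vector will be the reference. Branched PEI complicates HBsAg measurements when it carries short DNA, particularly unmodified pieces of about 30 to 40 nucleotides. Those complexes can roughly halve secretion without targeting, and they call for a length-matched oligonucleotide control and ideally a second carrier. Here the PEI carries a 6 kb plasmid, a cargo that does not produce that effect. The short hairpins are transcribed only after delivery. We will therefore use the standard analysis, with no added oligonucleotide or carrier arms.

1. We will subtract ELISA blanks and convert readings to concentrations using each plate's standard curve. Samples above its range will be diluted and measured again.

2. We will compare viability and the GFP-positive fraction across constructs, flagging differences that could explain a change in secretion.

3. Technical replicates will be averaged within each transfection, leaving four independent values per construct.

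4. Knockdown will be calculated as 1 − T/C, where T is HBsAg with the targeting vector and C is HBsAg with the non-targeting vector in the same run. Untreated values will be displayed to show any general effect of transfection.

5. Log concentrations will be analyzed with construct as a factor and run as a block. Each hairpin will be compared with the reference using Dunnett's adjustment, and estimates will be converted to percentage knockdown with 95% confidence intervals.

6. Target RNA will be measured by RT-qPCR against stable host reference genes and expressed relative to the non-targeting vector. An effective hairpin should reduce both transcript and antigen.

We will advance the construct with the largest reproducible HBsAg reduction that also lowers its transcript and preserves viability. Because untransfected cells continue to secrete antigen, the estimates will be reported as knockdown across the whole culture.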